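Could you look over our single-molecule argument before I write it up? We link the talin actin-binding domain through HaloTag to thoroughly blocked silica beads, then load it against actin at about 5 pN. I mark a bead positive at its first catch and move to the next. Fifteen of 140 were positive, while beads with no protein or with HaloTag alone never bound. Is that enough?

You stop at the first catch, so you cannot tell whether any bead would bind again. Some may not, probably because load pulls adsorbed talin off the blocking layer. Neither control contains talin, so neither could show this.

Prepare beads without the HaloTag ligand, and give them the same blocking, full fusion protein and washes. Assay both sets long enough to expect about six events from a working molecule. Require at least two loaded events before counting a bead as active or using its lifetimes, keeping single-catch beads in the total tested. If ligand-free beads pass, improve the washing or raise the cutoff.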